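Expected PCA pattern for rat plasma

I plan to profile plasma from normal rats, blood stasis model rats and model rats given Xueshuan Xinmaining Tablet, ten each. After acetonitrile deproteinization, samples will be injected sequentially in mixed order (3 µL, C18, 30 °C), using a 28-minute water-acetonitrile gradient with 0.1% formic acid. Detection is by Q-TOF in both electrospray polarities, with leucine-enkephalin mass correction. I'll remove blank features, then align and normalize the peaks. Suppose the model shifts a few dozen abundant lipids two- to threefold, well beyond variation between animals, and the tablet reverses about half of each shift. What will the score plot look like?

Let's start with what PCA sees. It ignores labels and finds the directions of greatest variance. Our few dozen lipids move together, each probably contributing several ion features, so they form one strong direction. If we put normal rats at zero along it and model rats at one, treated rats sit near one half.

Could drift compete? Thirty 28-minute runs take about 14 hours per polarity, and leucine-enkephalin corrects mass but not sensitivity or retention. Still, response drift over that period is typically tens of percent, as a rough estimate, against our 100–200% changes. Alignment handles modest retention shifts, and mixed order spreads the remaining drift across all groups. It would take a severe loss of performance to hide the pattern. More likely, drift stretches each cluster, which we can recognize by colouring points by injection order.

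We should also consider scaling. Unit-variance scaling gives thousands of noisy peaks the same weight as our lipids, which could blur the separation or move it to another component. With mean centring or Pareto scaling, large, coordinated changes in abundant peaks should dominate.

So, using Pareto scaling, we expect normal and model rats to form distinct clusters at opposite ends of PC1, with treated rats roughly midway, perhaps touching either neighbour. PC2 should mainly carry individual variation and some drift. Both polarities should give that ordering where they detect the affected lipids, although left and right are arbitrary. That is the pattern of a partial reversal of the model's lipid changes.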